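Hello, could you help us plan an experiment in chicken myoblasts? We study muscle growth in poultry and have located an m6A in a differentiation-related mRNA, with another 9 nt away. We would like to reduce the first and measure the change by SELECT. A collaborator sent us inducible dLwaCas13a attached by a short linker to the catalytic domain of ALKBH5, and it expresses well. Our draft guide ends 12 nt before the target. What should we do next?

Redesign the guide so that it sits over the target adenosine. Leaving a gap seems sensible for an enzyme that prefers single-stranded RNA, and it suits some other Cas13 editors, but yours can lose activity with the guide just a few bases off the site.

Take the chicken transcript from 14 nt before the A to 13 nt after it, confirm uniqueness, and reverse-complement those 28 nt. Make one or two more spacers that cover the target, ideally excluding the neighbour. Keep your draft as a probable negative. The placement rule rests on limited work in human cells, so this comparison will check it in yours.

Allow about a day after induction, then run SELECT. Subtract the Ct of an unmethylated position on the same mRNA from the target Ct, subtract the corresponding uninduced difference, and calculate 2^(−ΔΔCt). Choose the guide giving the largest increase, and expect incomplete removal. Include non-targeting and inactive H204A controls. Finally, assay the neighbouring m6A separately, because you cannot assume it is spared.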